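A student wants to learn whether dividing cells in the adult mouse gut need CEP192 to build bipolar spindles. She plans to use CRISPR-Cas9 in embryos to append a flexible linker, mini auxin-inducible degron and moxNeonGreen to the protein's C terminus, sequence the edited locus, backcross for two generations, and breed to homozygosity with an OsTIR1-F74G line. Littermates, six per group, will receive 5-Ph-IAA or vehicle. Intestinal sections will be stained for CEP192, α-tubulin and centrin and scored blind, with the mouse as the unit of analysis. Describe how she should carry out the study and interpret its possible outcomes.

A tag could impair CEP192, but the protein is essential, so serious impairment would show up as missing or sickly homozygotes during breeding. Vehicle-treated littermates also carry the tag, so differences between groups reflect induced degradation.

She should therefore proceed as planned, randomising littermates, collecting intestines within hours of dosing, confirming CEP192 loss and comparing each mouse's percentage of bipolar mitoses. Centrin shows whether centrioles remain, separating spindle failure from centriole loss. Normal spindles with substantial residual CEP192 would be inconclusive, while normal spindles after thorough depletion would suggest it is largely dispensable. More monopolar or disorganised spindles despite retained centrioles, the expected outcome, would mean that dividing gut cells need CEP192 to build bipolar spindles.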